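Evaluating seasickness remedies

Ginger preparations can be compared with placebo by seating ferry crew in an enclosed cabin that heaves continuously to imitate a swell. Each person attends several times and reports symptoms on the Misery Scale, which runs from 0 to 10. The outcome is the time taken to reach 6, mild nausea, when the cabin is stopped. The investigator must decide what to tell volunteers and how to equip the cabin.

Tell volunteers that vomiting is an expected event, and provide bags, an attendant and cleaning time. During prolonged provocative motion, apparently stable symptoms can jump through mild nausea to vomiting in seconds. Provisionally, multiply enrolment by a quarter to estimate how many will retch or vomit over repeated visits. If that is unacceptable, use the first rating of at least 5, or more cautiously 4, as the endpoint, although neither guarantees prevention. Evidence is sparse, and seasoned crew under vertical motion may differ, so check with pilot runs observed through recovery.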